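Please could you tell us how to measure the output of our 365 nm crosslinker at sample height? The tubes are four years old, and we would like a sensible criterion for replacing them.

Use a UVA radiometer with a sensor calibrated at 365 nm. Your safety office or a photolithography lab may lend you one. A 254 nm germicidal sensor will not give a valid reading.

- With the unit unplugged and cool, clean the tubes and reflector.
- Place the sensor face up, with its surface at sample height, under any lid you normally irradiate through. Use a logging meter or thin cable so the door closes with the interlock working.
- Warm the tubes for about five minutes, then record the steady irradiance at the centre and four corners of the sample area.
- If you normally start from cold, measure that way too, because output changes during warm-up.

New tubes typically give a few mW/cm², depending strongly on distance. Irradiance multiplied by seconds gives dose, so 4 mW/cm² for 300 seconds is 1,200 mJ/cm², or 1.2 J/cm².

A sensible working rule is to replace the tubes when output falls below about 70% of the new value in the same position. Replace them also if they flicker or start unreliably, or if a weak tube makes the sample area uneven by more than about 15 to 20%. Change the whole set together. Above that threshold, simply lengthen the exposure in proportion.

Four years alone tells you little, since wear depends on operating hours and starts, and visible glow is a poor guide to UV output. Without an original reading, the manufacturer's figure is a rough reference, but it is better to buy a spare set and measure old and new with the same meter. Then recheck every six months.

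If your unit has an energy mode, its internal sensor compensates for ageing by running longer, so timing a fixed dose is a free way to follow the decline. If you cannot borrow a meter, ferrioxalate actinometry in your usual sample dish gives an independent measurement.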